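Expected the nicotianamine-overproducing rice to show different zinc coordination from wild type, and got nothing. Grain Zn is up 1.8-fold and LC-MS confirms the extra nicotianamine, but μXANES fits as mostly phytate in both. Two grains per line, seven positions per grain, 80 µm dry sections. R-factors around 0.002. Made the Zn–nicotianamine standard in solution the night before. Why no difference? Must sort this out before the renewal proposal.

My best bet is that your positions mostly sampled phytate-rich tissue. If you chose bright spots, you probably measured aleurone or embryo, where phytate dominates in both lines, while any nicotianamine-bound zinc is more likely in the faint starchy endosperm. Even points off the bright spots may give clean spectra only because they are still fairly zinc-rich, so their agreement does not settle what binds the dilute zinc. An 80 µm section can also overlap these tissues. Overlay your positions on the maps today, and compare their counts with those of the inner endosperm.

Next, XANES may not resolve the difference, because oxygen and nitrogen ligands offer limited contrast and a low R-factor does not make a fit unique. Refit with nicotianamine fixed at 0, 10, 20 and 30%. If the residual barely changes, you cannot exclude those amounts. Also compare moles of nicotianamine and zinc, since the 1:1 complex sets a ceiling on what you could see.

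The standard is worth checking, though pH matters more than one night's storage. Acidic zinc stock can leave much of the metal uncomplexed, so be suspicious if it resembles aqueous zinc. Remake it with about 2 to 5 mM zinc and a twofold or greater ligand excess, near pH 7 in a phosphate-free buffer, and freeze it with 20 to 30% glycerol.

Finally, the result may be real. Nicotianamine can deliver extra zinc and then hand it over to phytate.

For the renewal, I would prioritize bulk XANES on polished grain and bran separately, ideally cold and with EXAFS. Use at least three plants per line, pooling about 20 grains each, and measure zinc and phytate in each fraction. A difference confined to polished grain would support the sampling explanation, especially if no mixture of your point spectra reproduces its spectrum. Without beamtime, try size-exclusion ICP-MS on endosperm extracts, reporting recovery because extraction can miss or redistribute zinc.

For now, you can safely write that grain zinc rises 1.8-fold, that phytate-like coordination dominates at the sampled positions, and that endosperm and whole-grain speciation are the next questions.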